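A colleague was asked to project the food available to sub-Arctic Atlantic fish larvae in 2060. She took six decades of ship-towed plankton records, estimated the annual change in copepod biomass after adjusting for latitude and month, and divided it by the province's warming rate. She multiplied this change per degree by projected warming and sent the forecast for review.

This forecast could assign biomass change to warming that the sampled water never underwent. Along sub-Arctic routes, sampling bias can cancel the entire regional trend despite those adjustments.

Before projecting, take one gridded product and regress temperature on month, centered latitude and year twice: for the sampled cell-months, weighted like the biomass, and for the complete province. Compare year slopes and intervals. If they disagree, withdraw the per-degree figure. Substituting a near-zero sampled slope will not rescue it, since the ratio becomes unstable and the ships may have encountered different communities.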